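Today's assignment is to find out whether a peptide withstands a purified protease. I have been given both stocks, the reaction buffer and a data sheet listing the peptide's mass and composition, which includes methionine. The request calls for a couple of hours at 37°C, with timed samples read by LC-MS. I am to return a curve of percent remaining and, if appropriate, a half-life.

I should settle what "remaining" means. The question concerns cleavage, so any full-length chain qualifies, including one whose methionine has become a sulfoxide. Such chains can build toward half the material over this incubation. Watching only the listed mass could therefore give me a convincing decay for a resistant peptide.

Subtracting a blank without protease is no safe remedy, as the protease stock might itself influence oxidation. Why this happens is unsettled, and I need a measurement from each actual sample.

So I'll put a stable internal standard in the mixture and withdraw time zero before the enzyme goes in. Survey spectra from both ends of the incubation will show which forms to follow, at m/z = (M + 15.999n + 1.007z)/z for average mass M, n extra oxygens and charge z. I'll integrate each where it elutes, total all full-length areas, normalize to the standard, and plot the percentage of the starting value. The oxidized share gets its own column.

A level curve without fragments supports resistance, as long as a known substrate is digested in parallel. A decline with accumulating fragments earns a half-life.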